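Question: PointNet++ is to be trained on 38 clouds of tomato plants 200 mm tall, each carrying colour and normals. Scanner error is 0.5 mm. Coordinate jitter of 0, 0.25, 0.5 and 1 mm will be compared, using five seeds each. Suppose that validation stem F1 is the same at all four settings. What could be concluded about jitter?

Model answer: The settings all cluster around measurement error, and a flat response says nothing about strengths outside the range tested. Where examples are scarce, noise probably helps by preventing memorisation, which may take far more than an instrument produces.

The largest setting here is only 0.5% of plant height. We can conclude that slight jitter is ineffective, but dismissing jitter altogether could forfeit about 15 points of stem F1. Limited evidence places that gain at 4-11% of height, or 8-22 mm here, where organs lose their shapes but retain their colours and normals.

The comparison should be rerun on unit-height plants at σ = 0, 0.02, 0.04, 0.08 and 0.12. Compute normals beforehand, and add fresh, unclipped Gaussian noise to training coordinates only. Go higher if stem F1 is still increasing, select within the plateau regardless of appearance, and confirm on untouched plants.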